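Half a domain, left dangling after a truncation, can be worse than none. Researchers who shorten a protein step by step sometimes see its activity vanish and then partly return once the whole region is gone. The leftover possibly misfolds or interferes with the rest.

Users of yeast display meet something similar. A receptor fragment may reach the cell surface poorly until a short hydrophobic stretch is removed, probably because that stretch causes aggregation inside the cell. In each case, the longer construct hides an ability that the shorter one reveals.

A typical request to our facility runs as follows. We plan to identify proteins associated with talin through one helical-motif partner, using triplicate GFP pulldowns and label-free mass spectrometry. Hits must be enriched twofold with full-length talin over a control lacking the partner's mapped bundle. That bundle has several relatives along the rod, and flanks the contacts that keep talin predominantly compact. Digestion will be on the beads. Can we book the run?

We would hold this booking, because the control is presumed inactive merely for being shorter. When the discarded portion suppresses what remains, a shortened control can outperform the sample. The mapped bundle may be acting like the dangling remnant or the hydrophobic stretch, with related bundles as the suppressed remainder. Your filter would then throw out the partner and the proteins travelling with it.

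Removing or destabilising a proven binding domain can make talin recover more partner than wild-type. The probable reason is that wild-type keeps other sites covered. Unlike the faulty constructs above, it is the natural protein, so change the control and keep the bait. Compare cells expressing intact partner with cells expressing a motif-deleted version, ideally without endogenous partner. First blot three pilot pulldowns, normalised to captured talin, with GFP alone alongside. Book once the intact partner clearly exceeds both controls, since a masked wild-type may give little enrichment.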